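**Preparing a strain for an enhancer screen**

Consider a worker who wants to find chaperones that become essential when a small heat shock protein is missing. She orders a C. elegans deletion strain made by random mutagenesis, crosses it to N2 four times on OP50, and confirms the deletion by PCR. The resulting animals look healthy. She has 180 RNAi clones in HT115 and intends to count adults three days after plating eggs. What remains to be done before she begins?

Grow several outcrossed lines on pure empty-vector HT115 beside an independently made null, and screen only with a line that matches it. Health on OP50 is insufficient evidence, because a change of food can uncover mutations elsewhere in the genome. Strain RB2355, for example, harbors a lesion in the copper importer gene *chca-1*. Loss of this gene hardly matters on OP50, yet roughly doubles development time on HT115 without any knockdown. A day-three count would find no adults.

Include N2 and the received stock, with siblings of every line on OP50. Begin with bleached eggs, as even 1% OP50 can soften the defect. Record time to mid-L4 in three replicates of over 50 animals, allowing five days or longer.

A delay absent from the independent null implicates the background, even if all outcrossed lines show it, since linked mutations often survive crossing. A delay common to both alleles and rescued by the intended gene belongs in the baseline. Set the counting day afterward. One known stock cannot tell us how often strains fail this check.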